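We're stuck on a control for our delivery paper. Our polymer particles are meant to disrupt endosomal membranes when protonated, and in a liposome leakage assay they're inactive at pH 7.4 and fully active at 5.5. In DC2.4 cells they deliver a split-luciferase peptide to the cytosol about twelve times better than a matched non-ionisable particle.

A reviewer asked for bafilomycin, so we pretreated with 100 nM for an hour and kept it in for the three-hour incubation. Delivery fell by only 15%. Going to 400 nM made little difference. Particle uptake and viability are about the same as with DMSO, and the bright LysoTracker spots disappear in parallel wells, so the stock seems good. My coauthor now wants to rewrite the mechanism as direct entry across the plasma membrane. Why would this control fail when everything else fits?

Most likely, your particles still activate at the pH left after bafilomycin. Even 400 nM can leave some acidification in dendritic cells, though this varies between systems and needs checking in yours. LysoTracker spots can disappear while endosomes remain mildly acidic, and you haven't tested between 5.5 and 7.4. A polymer that switches on at 6.8 could explain everything, so I wouldn't rewrite yet.

- Repeat the leakage assay in 0.2 to 0.3 pH unit steps at 37°C, with your usual salt and serum. Then measure the pH around internalised particles throughout the three hours, with and without bafilomycin, using a calibrated ratiometric label. Overlap with the active range would answer the reviewer.
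- Neutralise more completely with 20 mM ammonium chloride or 10 µM monensin, alone and with bafilomycin, and confirm it with the same label. Lost delivery supports your mechanism, provided uptake and a precomplemented luciferase control hold steady. It isn't proof, since both also swell compartments and alter trafficking.
- If signal persists, check for complementation outside the cytosol. Lysis lets trapped peptide meet its partner, and leaked reporter can do the same in the medium, so read washed, intact cells and test the supernatant.
- Test your coauthor's idea by blocking uptake with dominant-negative dynamin or cytochalasin D, confirming that internalisation falls. Direct entry should survive this. Use fresh HEPES-buffered medium, since acidified medium could activate particles at the surface.

If it remains ambiguous, galectin-8 recruitment to particle-containing endosomes would show damage directly. A lower-pKa polymer that regains bafilomycin sensitivity would be stronger still. Either way, report the 15% result alongside the measured pH.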